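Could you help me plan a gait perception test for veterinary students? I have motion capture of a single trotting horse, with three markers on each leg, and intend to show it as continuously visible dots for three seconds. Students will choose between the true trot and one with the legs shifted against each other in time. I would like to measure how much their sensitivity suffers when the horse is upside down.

Pilot a second scheme alongside yours, giving the joints within each leg different time offsets. For two human fighters shown as short-lived dots, this gives thresholds that roughly double with inversion, whereas shifting intact limbs gives about equal thresholds despite seeming more configural. That contrast isn't established for a single horse, continuous dots or your duration, so check it in your display.

Choose three legs at random and draw three random offsets. In one condition, assign all three to each chosen leg's joints in random order. In the other, give each chosen leg one of those same offsets. This matches the overall amount of shifting.

Interleave the conditions. Present the true and altered trots identically, turning both over on inverted trials. Vary the spread of offsets to obtain 75 percent correct thresholds for each scheme and orientation, then divide inverted by upright for every student.

Compare the two sets of ratios. If the within-leg ratio is reliably larger, the choice matters for your horse too, and you should build the test on that scheme.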